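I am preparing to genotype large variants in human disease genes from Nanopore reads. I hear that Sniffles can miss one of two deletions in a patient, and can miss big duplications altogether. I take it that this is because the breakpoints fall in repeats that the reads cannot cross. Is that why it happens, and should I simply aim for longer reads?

The missed PRKN deletion is present in the reads. Sniffles' coverage filter removes it, though I cannot tell you what makes one deletion fail and another pass. For gains, repeats are possible, but a weakness in the caller seems more plausible.

Test a known positive at your locus. Run defaults, then `--long-del-coverage 1.5 --long-dup-coverage 1.1`, which recovers that deletion, and verify additions against junction reads and depth. Plot depth across each gene before reporting. Gains can stay missing after tuning and realignment, so spend the money on optical mapping of unexplained shifts.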